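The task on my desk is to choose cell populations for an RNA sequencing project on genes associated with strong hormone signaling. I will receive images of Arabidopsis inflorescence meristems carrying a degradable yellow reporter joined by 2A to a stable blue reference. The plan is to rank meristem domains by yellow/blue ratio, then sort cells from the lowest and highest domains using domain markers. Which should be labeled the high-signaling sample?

Everything downstream rests on that ranking, and the center could win it for the wrong reason. A reporter of this type, pRPS5a-driven VENUS-2A-TagBFP, gives a lower central ratio even with no degron. The cause is unknown, and our sensor may or may not share the effect. If it does, I could end up presenting stem cell genes as genes associated with strong signaling.

Before any sorting, I need a degron-free line matched in promoter, fluorophores, linker and nuclear targeting. I'll check its expression, image it like the sensor, and calculate nuclear ratios in one layer. Then I'll align the centers, divide each image by its mean, and lay the maps side by side. I'll also confirm that added hormone lowers only the sensor's ratio.

I won't rank domains on sensor divided by control, since that unvalidated correction assumes equal bias. Domains with a flat control can be ranked directly. A domain where the control dips gets the high-signaling label only with independent support, and otherwise I'll choose among the others.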